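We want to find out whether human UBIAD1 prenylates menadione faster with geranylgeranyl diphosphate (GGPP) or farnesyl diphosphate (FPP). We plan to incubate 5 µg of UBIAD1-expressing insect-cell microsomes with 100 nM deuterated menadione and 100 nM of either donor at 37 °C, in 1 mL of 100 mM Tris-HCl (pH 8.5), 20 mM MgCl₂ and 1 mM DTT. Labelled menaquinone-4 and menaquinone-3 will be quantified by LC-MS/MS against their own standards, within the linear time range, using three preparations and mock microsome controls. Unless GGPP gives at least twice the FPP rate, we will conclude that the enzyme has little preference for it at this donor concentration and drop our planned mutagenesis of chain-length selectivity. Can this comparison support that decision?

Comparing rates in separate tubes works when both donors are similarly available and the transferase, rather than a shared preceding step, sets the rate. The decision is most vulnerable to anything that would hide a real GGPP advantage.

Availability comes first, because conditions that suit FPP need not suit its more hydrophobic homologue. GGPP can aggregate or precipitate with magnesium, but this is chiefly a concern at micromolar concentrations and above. Staying dissolved at 100 nM does not, however, make the magnesium neutral. In this enzyme family the metal participates in donor binding and catalysis, so the question is whether one high concentration is equally suitable for two chain lengths. If their optima differ, the measured preference partly reflects the choice of 20 mM.

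Textbook principles would suggest that magnesium helps both reactions, and only experimental evidence, so far limited, says otherwise. Microsomal UBIAD1 tends to use GGPP fastest when no magnesium is added and more slowly as it increases, while its use of FPP improves into the tens of millimolar. The reversal is unexplained, and results elsewhere are mixed, particularly for purified enzyme, so its presence and size must be established locally. It would, however, hide precisely the advantage being sought, and neither product standards nor replicate preparations would expose it.

The comparison therefore cannot yet support the decision. Each donor should first be assayed across 0, 0.1, 1, 10 and 30 mM added MgCl₂, with everything else unchanged and the magnesium level reported beside every ratio. The mutagenesis should be retained if GGPP meets the twofold criterion at zero or near-physiological supplementation, even if that lead disappears in magnesium-rich buffer.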